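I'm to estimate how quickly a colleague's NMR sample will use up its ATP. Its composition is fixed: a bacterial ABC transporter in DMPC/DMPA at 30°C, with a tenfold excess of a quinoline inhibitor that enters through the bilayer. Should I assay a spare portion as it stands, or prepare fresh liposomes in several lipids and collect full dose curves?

The compound has to pass through something to find its target, which gives me pause. When the surroundings hold an agent back, a sensitive target looks resistant. An inhibitor like this can need about thirty times the dose in DMPC/DMPA that it needs in native-like POPE/POPG, possibly through poor penetration. Ours may well do very little.

But that misleads only if I take the rate as a statement about the compound's potency, or carry it over to another membrane. I'm being asked how fast this very sample burns ATP. If its lipids blunt the inhibitor in my tube, they will blunt it in the spectrometer too, and the faster rate is the one my colleague needs.

I'll assay the spare portion at 30°C in the same buffer, and scale the rate to the amount of protein in the sample.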